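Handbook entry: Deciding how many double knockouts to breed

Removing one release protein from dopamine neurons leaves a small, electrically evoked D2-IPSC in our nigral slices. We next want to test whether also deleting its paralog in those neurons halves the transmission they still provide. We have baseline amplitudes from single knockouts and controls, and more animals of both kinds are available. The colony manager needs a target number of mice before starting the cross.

First establish how much current the second deletion could remove. Electrical stimulation recruits norepinephrine axons that also activate D2 receptors, and neither deletion touches them. Although modest in controls, their input can make up about half of the single knockout's response. Halving the rest would then lower the total by only a quarter. At the same variance, detecting that would take about four times as many mice as you had planned.

1. Record fresh controls and single knockouts, one cell per slice, with AMPA, NMDA, GABA-A and GABA-B receptors blocked. Existing baselines cannot reveal the source, even after sulpiride subtraction, because both inputs share receptors.
2. Starting at least five minutes after break-in, give five pulses at 40 Hz and 250 µA each minute. Average three steady peaks to obtain a reference, B.
3. Perfuse 1 µM UK14,304 for about eight minutes to inhibit the axons through their α2 autoreceptors. Average three settled peaks to obtain U.
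4. Replace it with 1 µM idazoxan for about eight minutes and average three more. A drug effect should reverse, whereas rundown will not.
5. Check that B − U is similar across genotypes and (B − U)/B is larger in knockouts. Equal fractions point to rundown or effects on dopamine neurons, which you should resolve before breeding.
6. Average by mouse and calculate 100 × mean U(knockout) / mean U(control). This shows how much transmission remains to be explained.
7. Set the target difference, d, to half the single knockouts' mean U, and let s be their between-mouse standard deviation of U. For 80% power at a two-sided 5% level, allow roughly 16 × s²/d² mice per group. Add a margin, because s is uncertain and incomplete suppression would inflate d.
8. Use the same drug sequence in the final experiment, since this sample size applies to resistant amplitudes.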